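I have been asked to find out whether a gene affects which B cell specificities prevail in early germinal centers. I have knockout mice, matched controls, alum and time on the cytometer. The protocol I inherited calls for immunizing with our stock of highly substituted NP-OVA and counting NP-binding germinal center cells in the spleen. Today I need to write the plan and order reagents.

What would the NP cells be competing against? It would be the OVA-specific cells, and our stock gives NP such an avidity advantage that they will hardly register. Stronger dominance could pass unseen. Building mixed chimeras around the same antigen would leave that problem in place.

So my first job is to bring the hapten density down until the two populations coexist. I will couple a series, aiming for around three and nine NP per protein. Those numbers are nominal, so wild-type pilots must show OVA leading with one batch and NP with the other.

I also need an OVA tetramer alongside NP-PE. On day 8, I will calculate one value per mouse: the frequency of the specificity that normally leads, divided by that of the runner-up. I will record both frequencies, their total and germinal center size too.

Losing a restraint on dominance should help whichever side is ahead. If one antigen benefits both times, I will suspect the repertoire and examine naive precursors. The precedent is a single gene, so that reversal is my essential check.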